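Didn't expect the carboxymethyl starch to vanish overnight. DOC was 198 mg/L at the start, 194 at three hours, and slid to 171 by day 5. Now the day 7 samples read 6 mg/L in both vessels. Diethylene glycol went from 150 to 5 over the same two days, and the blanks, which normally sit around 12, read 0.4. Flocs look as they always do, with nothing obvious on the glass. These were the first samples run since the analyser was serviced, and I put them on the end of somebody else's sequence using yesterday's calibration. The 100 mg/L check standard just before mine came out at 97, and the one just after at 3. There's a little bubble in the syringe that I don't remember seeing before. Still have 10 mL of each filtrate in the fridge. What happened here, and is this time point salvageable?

The analyser almost certainly stopped injecting properly, and the time point should be salvageable from your filtrates. Biology can't make a 100 mg/L standard read 3, and your blanks and glycol collapsed by a similar factor.

Given the bubble and recent service, check these in order:

- The syringe may be drawing air through a loose fitting or plunger seal. Reseat it, prime until bubble-free, and see whether the bubble returns.
- The needle may be blocked or sitting above the liquid, especially if your vials were less full than the previous user's. Watch it draw a sample.
- If liquid is being delivered properly, check carrier gas flow and look for leaks around the combustion tube, then call the engineer back.

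Keep the filtrates cold, and ideally run them within 48 hours of sampling, or freeze them if the repair will take longer. Don't risk any until a fresh calibration and several consecutive standards pass. Then run a glycol sample first, bracketing everything with checks. If volume is tight, dilute the test and glycol filtrates, but run the blanks neat.

Mark the original readings invalid rather than rescaling them. If the rerun fails, sample the vessels now and record the actual day, since one missing point won't spoil the curve. Tell the sequence's owner too, as their last samples may be affected.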